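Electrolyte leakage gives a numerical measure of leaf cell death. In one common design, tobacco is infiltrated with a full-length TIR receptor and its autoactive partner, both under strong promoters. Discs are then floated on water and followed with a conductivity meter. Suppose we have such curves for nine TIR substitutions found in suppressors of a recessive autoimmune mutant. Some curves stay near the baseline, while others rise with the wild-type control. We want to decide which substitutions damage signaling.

The usual analysis treats a wild-type curve as proof of a healthy receptor, but the meter reports only whether signaling was sufficient to rupture cells.

As a simple model, write the signal as S = a × c × p, where a is the intrinsic activity of the TIR domain, c is protein abundance, and p is the contribution of the intact complex. Cells die once S passes a threshold. A large c or p can therefore hide a reduced a, although which matters in real leaves is unresolved. Neither a finer meter nor another trigger removes these factors. Expressing the domain alone removes the complex, and a blot checks abundance. This leads to the following procedure.

1. Establish a wild-type TIR fragment that causes leakage unaided. Make each substitution in tagged versions of both this fragment and the whole receptor. An inactive wild-type fragment, or one that omits the residue, tells you nothing.
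2. Infiltrate the fragments alone, with wild-type fragment and GFP controls on the same leaves. Follow conductivity to about three days after infiltration.
3. Measure the whole receptors with the autoactive partner, and separately with the normal partner plus effector. Keep the normal partner out of the first mixture, where it can suppress activation.
4. Immunoblot both forms from tissue that has not yet collapsed.
5. Count reproducibly reduced leakage in either form, at normal abundance, as impairment. A low fragment curve counts even beside a normal full-length curve. Only two normal curves make a candidate passenger.

Support for this rule comes from few alleles, and the fragment may be stricter than the plant. Include a neutral substitution if you have one, and cross discordant lines and candidate passengers to partner-null and double-null plants. Stunted progeny with active defenses from the former, and healthy progeny from the latter, establish that the receptor mutation is the suppressor.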